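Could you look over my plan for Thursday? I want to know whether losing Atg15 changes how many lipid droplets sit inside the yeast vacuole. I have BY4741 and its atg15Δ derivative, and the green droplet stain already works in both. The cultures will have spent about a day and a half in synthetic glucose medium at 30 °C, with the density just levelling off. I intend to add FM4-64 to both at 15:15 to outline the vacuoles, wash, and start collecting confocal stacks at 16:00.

Your cultures will be entering stationary phase, when FM4-64 needs roughly 3 hours to reach wild-type vacuoles, compared with half an hour during exponential growth. In atg15Δ, even 3 hours often leaves dye at the surface and in puncta. Your schedule would give unreliable boundaries, particularly in the mutant.

Before Thursday, pulse each strain for 5 minutes with 2 µM dye, wash, and examine it after 3, 4 and 5 hours at 30 °C. Use its own cell-free spent medium throughout to avoid refeeding. Tally clear rims, checked against brightfield, and residual surface or punctate staining. Adopt each strain's earliest dependable time. This check matters because the timings rest on sparse, qualitative evidence, and waiting longer may not succeed.

If the mutant needs 5 hours, pulse it around 11:00 alongside a wild-type control, and pulse the main wild-type sample around 13:00. Everything then reaches the microscope at the same age. Should mutant rims remain incomplete, assign droplets using the brightfield vacuole and state what fraction labelled poorly.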